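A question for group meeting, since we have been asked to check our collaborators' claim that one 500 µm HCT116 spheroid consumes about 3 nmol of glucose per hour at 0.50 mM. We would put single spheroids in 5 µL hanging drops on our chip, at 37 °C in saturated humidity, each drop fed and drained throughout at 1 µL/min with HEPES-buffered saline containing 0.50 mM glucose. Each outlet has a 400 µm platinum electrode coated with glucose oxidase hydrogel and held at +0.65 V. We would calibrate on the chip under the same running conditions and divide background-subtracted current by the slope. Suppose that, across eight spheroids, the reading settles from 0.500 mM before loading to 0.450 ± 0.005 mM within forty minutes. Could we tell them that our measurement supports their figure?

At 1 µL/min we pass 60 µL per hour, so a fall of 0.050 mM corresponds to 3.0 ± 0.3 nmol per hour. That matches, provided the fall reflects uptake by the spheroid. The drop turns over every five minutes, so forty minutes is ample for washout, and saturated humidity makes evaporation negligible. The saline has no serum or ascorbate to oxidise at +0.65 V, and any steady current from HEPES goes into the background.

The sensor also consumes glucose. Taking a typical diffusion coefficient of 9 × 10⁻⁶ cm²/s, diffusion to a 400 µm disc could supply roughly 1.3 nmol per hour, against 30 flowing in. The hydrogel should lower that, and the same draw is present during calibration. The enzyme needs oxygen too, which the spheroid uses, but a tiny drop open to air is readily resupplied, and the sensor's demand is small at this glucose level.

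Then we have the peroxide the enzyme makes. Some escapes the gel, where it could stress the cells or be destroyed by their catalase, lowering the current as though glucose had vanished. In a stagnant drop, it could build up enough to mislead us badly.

What matters is whether our liquid ever stands still, and it does not. Each drop is fed and drained throughout, so escaped peroxide leaves within minutes and cannot keep accumulating. The electrode also sits at the outlet, where the flow carries peroxide away from the spheroid, limiting both the cells' exposure and their chance to destroy it. Whatever steady amount lingers around the sensor was also there during calibration, which used the same chip and flow, so its contribution is already in the slope. Dividing the background-subtracted current by that slope is therefore appropriate.

The remaining difference from the claim is that a mixed drop holds about 0.45 mM glucose once the spheroid is consuming it, whereas their figure refers to 0.50 mM. Even if uptake were proportional to concentration, correcting for that would only bring us to about 3.3 nmol per hour, which still agrees with a claim of about 3.

So yes, we could tell them that our measurement supports their figure, quoting 3.0 ± 0.3 nmol per hour per spheroid for eight spheroids perfused with 0.50 mM glucose at 1 µL/min.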